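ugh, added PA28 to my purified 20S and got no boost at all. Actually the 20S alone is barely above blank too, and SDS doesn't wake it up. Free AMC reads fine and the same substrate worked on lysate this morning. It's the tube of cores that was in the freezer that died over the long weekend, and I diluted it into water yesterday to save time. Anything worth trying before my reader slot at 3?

Your cores are most likely dead. SDS opens the gate without PA28, so getting nothing with either points to the 20S, and your AMC and lysate results clear the reader and substrate. The warm weekend is the main suspect, and a night in water could have finished the job, since dilute, unbuffered cores can fall apart or stick to the tube.

The best use of the time before 3 is finding 20S from another freezer, even a few borrowed microliters. If you have any undiluted stock left, test that too. Spin it cold for 5 minutes at top speed and dilute the supernatant just before use into 50 mM Tris pH 7.5 with 1 mM DTT. I wouldn't spend time trying to revive the water dilution.

Run the old stock, the water dilution and any borrowed cores at about 2 to 5 nM with 100 µM substrate, assuming it's Suc-LLVY-AMC. Test each alone, with 0.02% SDS, and with a 5 to 10 fold molar excess of PA28. Keep SDS out of the PA28 wells, and potassium out of the SDS wells because it precipitates the detergent. Add a blank, this morning's lysate and, if you can spare it, a well with ten times more old stock. Read for 30 to 60 minutes at 37°C.

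If the stock works and the dilution doesn't, the water did it and you can carry on with fresh dilutions. If only borrowed cores work, replace yours. If even those ignore SDS, remake the buffer and try 0.01 to 0.03%, as the window is narrow. Cores that respond to SDS but not PA28 point to the PA28, so check whether it shared that freezer.

If you can't find good cores today, give up the slot and order or prep more. A weak signal from damaged ones won't give you a trustworthy fold activation. Store the next batch concentrated, in single-use aliquots with 10% glycerol at -80°C.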